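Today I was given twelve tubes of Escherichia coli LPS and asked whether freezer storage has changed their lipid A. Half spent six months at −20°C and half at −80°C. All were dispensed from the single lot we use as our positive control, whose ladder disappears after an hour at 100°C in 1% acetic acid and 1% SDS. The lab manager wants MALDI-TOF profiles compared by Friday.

Do I need to work out release conditions first? That matters when an unfamiliar strain arrives. Even within a species, some LPS resists the ordinary acid treatment, possibly because its core differs, and the spectrum conceals the failure because uncleaved material hardly registers. Such a strain needs a gel check, followed by stronger treatment and a second hydrolysis method if it resists.

These tubes, however, all contain one lot from one strain, and we already know that it cleaves. There is no strain difference to worry about. Extra acid would only risk creating the degradation I have been asked to find.

I will give all twelve the usual hour at 100°C in 1% acetic acid and 1% SDS, mixing the storage groups across the heating block. After identical washes, I will acquire spectra with the same matrix and settings. I will compare the relative sizes of peaks lacking phosphate (80 Da lower) or an acyl chain, and judge any difference between freezers against the scatter among tubes from the same freezer. Friday looks realistic.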